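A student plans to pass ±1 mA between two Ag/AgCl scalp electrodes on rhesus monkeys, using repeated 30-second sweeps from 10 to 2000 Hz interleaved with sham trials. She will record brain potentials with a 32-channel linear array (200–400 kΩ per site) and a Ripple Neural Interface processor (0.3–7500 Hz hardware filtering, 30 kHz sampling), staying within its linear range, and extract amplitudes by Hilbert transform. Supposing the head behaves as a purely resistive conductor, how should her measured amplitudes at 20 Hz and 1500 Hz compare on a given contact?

Let's start with what a contact senses, which is the local voltage relative to the reference. With the stimulator holding the current at ±1 mA, changes in scalp electrode impedance alter the drive voltage but leave the delivered current alone. In a resistive head, the voltage at the contact is then independent of frequency. Neural activity adds something at 20 Hz, but it should be small beside a stimulus signal of roughly millivolts, and the shams show us that background.

Could the recording chain make a flat response look as though less current gets in at high frequency? We have 20 Hz far above the 0.3 Hz corner, and 1500 Hz at a fifth of the upper corner. Even a gentle first-order filter passes 1/√(1 + 0.2²), or about 98%, and a steeper Butterworth passes more. To halve the signal, we would need a first-order corner near 870 Hz.

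We should also consider the divider formed by the contact and the amplifier input. Taking roughly 10–30 pF for a nearby headstage and its wiring, we get about 3.5–10 MΩ at 1500 Hz, against 0.2–0.4 MΩ for the contact. That probably costs a few percent. Since the contact is itself largely capacitive, much of that loss also occurs at 20 Hz and cancels in our ratio. A large droop would take hundreds of picofarads, as with long unbuffered leads, and nothing here suggests those. The Hilbert transform adds no slope of its own away from the ends of the sweep.

So we expect essentially equal amplitudes at 20 Hz and 1500 Hz on a given contact, with the latter perhaps a few percent lower. A substantial fall would be more than these electronics should produce, and would count against the purely resistive model.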